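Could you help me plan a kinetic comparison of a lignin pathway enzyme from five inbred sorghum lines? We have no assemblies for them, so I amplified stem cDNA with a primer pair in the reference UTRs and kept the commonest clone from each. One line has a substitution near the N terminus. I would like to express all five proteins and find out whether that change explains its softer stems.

All five sequences rest on one forward primer, and your substitution may lie in the first exon. Even inbred lines can express duplicated first exons whose different 5′ UTRs make them amplify unequally, so your commonest clone could encode a minor form. Before building constructs, amplify all five lines separately with two non-overlapping forward primers, one close to the start codon and one well upstream, keeping the reverse primer constant. Compare about twelve clones per reaction. Wherever alternatives recur, sequence the genomic locus, including upstream, to identify their source copies. Then express each confirmed form.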